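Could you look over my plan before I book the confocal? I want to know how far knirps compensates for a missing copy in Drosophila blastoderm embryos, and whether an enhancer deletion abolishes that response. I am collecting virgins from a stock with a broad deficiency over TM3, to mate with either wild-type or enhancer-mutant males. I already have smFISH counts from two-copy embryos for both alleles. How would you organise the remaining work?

Collect males from that deficiency stock too, because they will give your main estimate. Deficiency mothers can lay eggs that boost even a zygotic gene. Partial compensation could then pass for complete, and a mutant with none could seem to retain some. Using those mothers throughout would still leave the absolute ratios open to bias.

1. Look up the deleted genes, noting any that act in oogenesis.
2. For each allele, mate deficiency males to females of the same genotype as the mothers of its two-copy controls.
3. Set up the reverse crosses at the same time, including for the enhancer mutant, and stain fresh controls with them.
4. Calculate R = mean one-copy count / mean two-copy count for every cross. Compensation is 2R − 1. Resample embryos to get intervals for each R and for the gap between directions.
5. If the directions agree closely, parental origin matters little. Otherwise, present both and draw your conclusion from the deficiency fathers.

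I can't predict the shift for knirps, since the evidence rests on a single gene and deficiency. The balancer could also contribute to any gap you find.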